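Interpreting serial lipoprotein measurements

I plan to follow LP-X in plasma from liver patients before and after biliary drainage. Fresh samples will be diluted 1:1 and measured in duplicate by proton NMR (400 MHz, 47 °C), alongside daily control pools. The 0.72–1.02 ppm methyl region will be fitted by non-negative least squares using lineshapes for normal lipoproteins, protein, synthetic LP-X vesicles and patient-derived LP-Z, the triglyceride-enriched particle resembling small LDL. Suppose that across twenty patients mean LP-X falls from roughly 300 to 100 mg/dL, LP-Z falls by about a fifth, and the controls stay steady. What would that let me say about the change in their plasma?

The first thing I would consider is whether the fit could confuse LP-X with LP-Z, since both contribute to the same methyl envelope and steady control pools would not test their separation. However, a phospholipid and free cholesterol bilayer gives a different signal position and shape from a small particle with a triglyceride-rich core, and you have included a lineshape for each. Simple trading between them would push one estimate up as the other went down, whereas both of yours fall. Nor would a fixed spillover from LP-Z explain the result. Even if all of the initial 300 mg/dL were misassigned LP-Z, a fall of one fifth would remove only 60 mg/dL. The misassignment would have to be large and also change markedly after drainage, which is unlikely with both components modelled.

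The other difference that matters is between synthetic vesicles and native LP-X, which carries some protein and varies in size and composition. Signal per milligram may therefore differ from your standard. A constant scale error would cancel in the before-and-after ratio, although it would remain in the absolute concentrations. A change in particle composition after drainage would not cancel, but signal per milligram would have to drop about threefold to imitate your result. That is implausible for the same kind of bilayer measured fresh at the same dilution and temperature. Inspecting the residuals at both time points would help reveal any substantial lineshape mismatch.

You could say that mean plasma LP-X fell by about two thirds after drainage, from roughly 300 to 100 mg/dL as calibrated against synthetic LP-X, while LP-Z fell much less, by about a fifth. This is best read as a real, preferential reduction in LP-X, consistent with relief of cholestasis, with some still present at follow-up. The proportional fall is more secure than the absolute mass values.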